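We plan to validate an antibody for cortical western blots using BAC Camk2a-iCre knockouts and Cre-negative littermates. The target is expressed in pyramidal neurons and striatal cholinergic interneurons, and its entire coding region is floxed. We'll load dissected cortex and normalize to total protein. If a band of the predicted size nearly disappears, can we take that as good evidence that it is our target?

A surviving truncated product would ordinarily be a concern, but you are removing the whole coding region.

You are also using a supposedly selective driver on a gene shared with a rare cell type. Permanent deletion in such cells easily goes unseen, and this line does recombine in about 80% of striatal cholinergic interneurons. They may well lose your protein while remaining alive. That misleads people when they attribute a phenotype to one population on the assumption that the other is intact.

Your conclusion makes no such assumption. You are asking whether a cortical band depends on the gene, and the lysate contains no striatum. Its near disappearance would be standard knockout evidence of specificity, whatever happens in the interneurons. Run the blots as planned, and report the antibody as validated for cortical westerns.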